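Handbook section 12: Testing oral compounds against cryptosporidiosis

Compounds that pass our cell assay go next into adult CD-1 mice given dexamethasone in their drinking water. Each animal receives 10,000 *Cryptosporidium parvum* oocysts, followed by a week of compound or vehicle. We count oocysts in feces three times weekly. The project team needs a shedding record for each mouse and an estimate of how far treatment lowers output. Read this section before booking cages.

1. **Keep four mice per cage throughout.** Individual cages offer independent replicates but can weaken the infection you need to treat. Expect a little over half of isolated mice to shed, against over nine in ten grouped mice, with output several times to tens of times lower.
2. **Separate animals only for sampling.** Mark each one and give it about ten minutes in a clean beaker. This provides individual records.
3. **Randomize whole cages from one shipment.** Cagemates share exposure, and gut microbiota differ between lots.
4. **Multiply the usual sample size by 1 + 3ρ.** This allows for the within-cage correlation, ρ. Try several values, and take the variance from grouped controls.
5. **Calculate log(mean count + 1) per mouse, then compare cage means.** Keep nonshedders, because dropping them biases the result.
6. **Inspect the controls first.** Sparse shedding leaves little room to show efficacy. Check some counts, including negatives, by quantitative PCR.

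The housing evidence is limited and the cause unknown. Pilot any other arrangement, including pairs, before relying on it.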